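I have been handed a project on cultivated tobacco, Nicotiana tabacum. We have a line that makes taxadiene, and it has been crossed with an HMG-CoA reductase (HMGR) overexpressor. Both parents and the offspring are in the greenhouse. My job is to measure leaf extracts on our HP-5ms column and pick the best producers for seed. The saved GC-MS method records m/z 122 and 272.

What else could this cross put into those two channels? In the related N. benthamiana, HMGR raises a host compound with m/z 272, 257, 122 and 107, and truncated HMGR raises much more. It runs roughly 0.1 minute ahead of taxadiene and can merge with it. If tobacco does likewise, I could save seed from plants that merely make the most host compound, and replicates would agree perfectly well.

I don't know that it happens in this species, but the HMGR parent lets me find out, because it has no taxadiene synthase. I will extract that parent, the synthase parent, the offspring and empty-vector plants.

I will replace the saved method with full scans from m/z 30 to 300. Then I will overlay 218, 203, 175 and 147, which mark the host compound, on 272 and 122, and compare the front of each peak with a taxadiene reference.

If both compounds appear, I will mix the parental extracts and alter the ramp or column until they separate. I will rank only a resolved peak that matches taxadiene and is missing from the HMGR parent. Without separation, I have no ranking.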